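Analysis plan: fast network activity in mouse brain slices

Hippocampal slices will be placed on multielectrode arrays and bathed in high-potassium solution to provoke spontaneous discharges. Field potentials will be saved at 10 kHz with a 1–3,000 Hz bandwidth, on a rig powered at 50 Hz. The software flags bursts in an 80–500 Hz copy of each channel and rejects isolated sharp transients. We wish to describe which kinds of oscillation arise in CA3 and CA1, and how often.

Being flagged does not place a burst's frequency within 80–500 Hz. A few strong cycles at 65 Hz spread enough energy upward to be detected, and they are not rejected as transients. Measuring the filtered copy, or searching only above 80 Hz, would turn them into ripples, even with background normalization. Steps 1 and 3 prevent this and matter most.

1. We will extract one second of the saved wideband signal centered on each burst. The filtered copy will supply only timing, through its Hilbert envelope.

2. We will compute the Stockwell transform, a sliding Fourier analysis with a Gaussian window of standard deviation 1/f seconds at frequency f, and read power at the envelope's highest point.

3. The peak search will span 60–500 Hz. Higher frequencies will also be viewed, because a peak there suggests a sharp artifact.

4. We will identify the trough, meaning the lowest power between 40 Hz and the peak, and the nearest local maximum at a frequency below it. The trough-to-peak power ratio must stay under 0.8, and the ratio of the peak to that lower maximum over 0.5, for as long as the envelope exceeds half its height. These values rest on very little human data, so we will calibrate them against visually reviewed slice events on our own power scale.

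5. Each electrode will receive three rates: gamma below 80 Hz, ripples from 80 to under 250 Hz, and fast ripples from 250 to 500 Hz. Second peaks will be noted, since a fast ripple can accompany a ripple.

6. We will draw a frequency histogram for every slice. Crowding or a sudden cutoff at 60 Hz will prompt lower peak and trough floors, if mains noise permits. Doubtful labels will be checked against raw cycle intervals.

Rates will then be summarized by subfield. Roughly a fifth of detections can fall below the band in clinical recordings, but slices may differ considerably, so we will state our own fraction.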